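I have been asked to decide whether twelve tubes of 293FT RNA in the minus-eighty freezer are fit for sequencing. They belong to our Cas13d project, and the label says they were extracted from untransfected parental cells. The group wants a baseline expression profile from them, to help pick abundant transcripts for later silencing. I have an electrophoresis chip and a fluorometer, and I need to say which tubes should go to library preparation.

My first thought is to run the chip and look at the rRNA. Is that enough on a Cas13d project?

It would fall short if I were judging an enzyme's specificity. In transfected 293FT cells, DjCas13d directed at an abundant message typically alters hundreds of other genes, even with healthy-looking rRNA. For that job I would begin with hfCas13d and, because labs disagree on the comparison, test both with an untargeted reporter.

But these cells were never transfected. They contained no enzyme and no guide, so there is no Cas13 side effect for the trace to miss. All I need to know is whether the RNA has survived storage, and rRNA integrity is a standard way to judge that.

I will thaw the tubes on ice, measure their concentrations and run an aliquot of each. I am looking for sharp 28S and 18S peaks with little smearing towards short fragments. Every tube that meets the sequencing facility's integrity and input requirements will go forward.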